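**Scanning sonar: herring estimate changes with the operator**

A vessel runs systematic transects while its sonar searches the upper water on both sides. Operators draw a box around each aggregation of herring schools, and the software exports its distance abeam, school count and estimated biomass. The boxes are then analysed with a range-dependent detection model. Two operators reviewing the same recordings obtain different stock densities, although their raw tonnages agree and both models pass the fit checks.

**Likely cause:** Schools that look distinct at close range may be boxed together at long range, to a degree that varies between operators. The model interprets fewer, heavier boxes as a loss of small targets and scales biomass up. Adding box size as a covariate leaves the error in place.

**Test:** For each operator, chart the total number of schools and their combined biomass across equally wide bands abeam, using individual school positions where possible. Redrawing boxes cannot change these quantities. Bootstrap the transects so that a noisy decline is not mistaken for a plateau.

**Remedy:** If box counts fall while both totals hold, replace the model with a strip estimate over the plateau. Divide the biomass inside it by the area swept, which is 2 × half-width × distance steamed for continuous coverage on both sides. Verify with a smaller width.

Sonar can also lose real echoes with range. If the totals taper, truncate earlier or fit detection school by school.

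**Limit:** Fish outside the beam are unmeasured, so the density is relative.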